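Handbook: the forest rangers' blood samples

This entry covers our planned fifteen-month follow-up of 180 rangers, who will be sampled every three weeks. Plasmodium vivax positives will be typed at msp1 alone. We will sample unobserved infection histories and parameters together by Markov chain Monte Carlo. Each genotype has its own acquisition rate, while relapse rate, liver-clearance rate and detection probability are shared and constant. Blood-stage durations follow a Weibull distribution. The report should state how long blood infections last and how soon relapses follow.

1. Fit the data, but hold off interpreting the result. On simulated vivax cohorts typed at a single locus, this model consistently gives blood-stage durations that are too short, and it underestimates time to relapse as well.

2. Set up two scenarios, one with the fitted mean duration and one with about three times that mean. The longer one matters most, because it shows whether long infections could have produced your short estimate.

3. Simulate a few cohorts for each, using the rangers' visit dates, our detection probability and the fitted rates. For mean d and fitted shape k, draw Weibull durations with scale d/Γ(1 + 1/k), where Γ is the gamma function. This gives data like ours with a known answer.

4. Refit without altering the priors, so that you test the analysis we really use. Compare duration and time to relapse with their true values. Do not substitute a fit with relapses switched off, since it could run short too.

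5. Let the comparison decide the wording. Recovery in both scenarios permits ordinary estimates and credible intervals. Shortfalls mean writing "probable lower bound", which corrects nothing and allows for true means well above the upper credible limits. Substantial errors in both directions mean writing "poorly identified", with no bound.

6. If a bound will not serve, try typing several loci and modelling parasite relatedness. Repeat the simulations to learn whether that helps.

A new student asked, "Why does it come out short, and would we do anything differently if we knew?"

Probably the model cuts one long infection into pieces and joins them with relapses of the same genotype. Whether the single marker, the likelihood or the sampler is to blame remains open. That affects whether extra loci will help, but comparing estimates with known values reveals a shortfall whatever its source. Complete steps 1 to 5 before drafting the report.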